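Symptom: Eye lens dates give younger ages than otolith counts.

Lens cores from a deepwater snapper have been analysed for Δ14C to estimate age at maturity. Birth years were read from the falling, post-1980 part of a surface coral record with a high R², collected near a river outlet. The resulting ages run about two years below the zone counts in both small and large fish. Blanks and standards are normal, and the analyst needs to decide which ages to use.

Possible cause: The coral may lie above what local fish record. A high line reaches any given value later, so it makes fish look younger by about the offset divided by the annual decline. Roughly 5‰ would explain this symptom. Neither the high R² nor the river excludes it, because a coral can read high despite nearby freshwater.

Remedy: Leave the counts alone until you have measured the offset. Gather 25 to 30 known-age samples from shallow-water fish at several regional sites, covering three decades. Whole age-0 otoliths and the edges of dated adult otoliths both serve, but avoid edges grown at depth, which may be depleted. Assign each sample its formation midpoint, fit a line with 95% prediction intervals, and compare its height and slope with the coral's. Then date the lenses again from the fish line. If the gap closes, the reference was the likely cause.

Caution: Lens carbon comes from surface-derived food, but this use of lenses needs its own check. Confirm that lens cores from known-age juveniles of your species fall within the intervals. Until they do, treat the comparison as inconclusive.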